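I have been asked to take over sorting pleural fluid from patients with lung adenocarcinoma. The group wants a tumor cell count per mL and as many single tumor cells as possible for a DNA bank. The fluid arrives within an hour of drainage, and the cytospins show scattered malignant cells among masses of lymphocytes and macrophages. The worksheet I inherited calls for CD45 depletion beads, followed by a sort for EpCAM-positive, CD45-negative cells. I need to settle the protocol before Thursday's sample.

Above all, I must stop removing cells for having CD45, both at the magnet and at the sorter. Carcinoma cells can acquire it from leukocyte vesicles within hours, and these have been bathing among leukocytes. The evidence I am relying on concerns blood, so I will have to measure the fraction in effusions myself.

What excludes the white cells, then? I will pool CD3, CD14, CD16, CD19, CD20 and CD56 on one color, with CD45 on another. From fresh fluid, I will sort live, nucleated, EpCAM-positive singlets three ways: lineage-negative without CD45, lineage-negative with CD45, and lineage-positive. I need that third tube because CD3, CD14 and CD16 can also turn up on tumor cells. Nothing in it gets counted or binned before imaging.

I also want images of the CD45-positive cells to rule out doublets, and copy-number profiles from every tube against the patient's leukocytes. Benign effusions should help me judge background.

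My count will be the first two tubes plus verified cells from the third, divided by fluid volume, with each listed separately.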